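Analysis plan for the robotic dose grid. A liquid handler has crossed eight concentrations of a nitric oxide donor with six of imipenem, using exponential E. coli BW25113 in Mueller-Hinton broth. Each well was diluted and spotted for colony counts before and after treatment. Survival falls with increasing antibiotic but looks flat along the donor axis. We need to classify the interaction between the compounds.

Declaring "no interaction" would generalize from a broth in which cells may keep enough proton motive force under NO to remain killable. Before classifying, we will rerun the identical grid with cells grown and treated in minimal glucose medium. Both media will carry sublethal CCCP wells, with and without antibiotic, as positive controls. We will compare log10(combined survival / antibiotic-only survival) between media, alongside DiSC3(5) readings of membrane potential after 15 minutes of NO. Greater protection and depolarization in glucose would support this still tentative explanation. Every classification will specify its medium.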